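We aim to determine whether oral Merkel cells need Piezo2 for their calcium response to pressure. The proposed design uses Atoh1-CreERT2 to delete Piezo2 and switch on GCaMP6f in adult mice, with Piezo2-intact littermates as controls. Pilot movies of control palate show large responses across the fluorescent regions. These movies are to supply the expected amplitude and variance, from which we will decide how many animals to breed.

Cell identity will be settled before sample size is calculated. Atoh1-CreERT2 can label predominantly non-Merkel cells in adult palate, and these also respond to pressure. Regional signals could therefore base both the power calculation and the Piezo2 conclusion on another cell type.

Palate whole mounts will be stained for GFP and keratin 8 (K8). Specificity will equal double-positive cells divided by GFP-positive cells, with areas substituted where cells cannot be separated. Coverage will equal double-positive cells divided by K8-positive cells. Specificity will decide the design. Poor labeling is not established for every allele or schedule, so the driver will be retained if almost all its label is K8-positive.

Otherwise, we will repeat the pilot with VGLUT3-Cre and validate it identically, noting that it also targets some sensory neurons. Earlier responders without individual K8 confirmation will not enter the calculation.

The outcome will be background-corrected (F − F0)/F0, where F0 is baseline, in individual 9–12 µm cells that respond to 75 mM KCl. Breeding numbers will allow for only about one control Merkel cell in five responding to pressure.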